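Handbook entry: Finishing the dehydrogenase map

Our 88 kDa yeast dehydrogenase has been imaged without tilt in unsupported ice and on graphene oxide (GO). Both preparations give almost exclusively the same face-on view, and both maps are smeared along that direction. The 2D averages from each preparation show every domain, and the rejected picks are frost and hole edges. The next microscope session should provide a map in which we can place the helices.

When a small protein looks truncated in unsupported ice but complete on GO, abundant partial molecules can conceal intact ones in useful orientations, and further 2D classification comes first. This enzyme is whole in both preparations and lies the same way in each. There is no partial majority to remove, so proceed with tilting.

1. Collect a short set at 30–35° in unsupported ice. Tilting costs signal, but it can improve maps even below 100 kDa.
2. Choose the thinnest ice that holds particles, because tilting lengthens the beam's path through the specimen.
3. Estimate defocus locally, since height varies across a tilted image.
4. Inspect the averages for new views with clear secondary structure. Sensible contrast transfer function fits alone do not show that particles will align.
5. Refine, and compare angular coverage and directional resolution with the untilted result. Commit the remaining time only if the map improves, because success varies between specimens and labs.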